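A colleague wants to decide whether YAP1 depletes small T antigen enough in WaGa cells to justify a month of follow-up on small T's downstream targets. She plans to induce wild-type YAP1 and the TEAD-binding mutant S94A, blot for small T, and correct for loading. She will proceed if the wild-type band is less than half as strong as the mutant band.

Her cutoff could be met partly because the mutant band gets stronger. S94A raises T antigen transcripts and large T protein in MKL-1. It raises small T in WaGa too, although that evidence is visual and has not been quantified. Any such increase would be scored as depletion by wild type.

She should add induced GFP in the same vector and quantify both constructs against it on replicate blots, retaining S94A to test the need for TEAD binding. Commit the month only if wild type meets the cutoff against GFP.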